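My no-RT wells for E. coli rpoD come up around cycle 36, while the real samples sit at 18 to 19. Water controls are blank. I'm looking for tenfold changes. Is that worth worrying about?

No. A gap of 17 to 18 cycles means that, at close to 100% efficiency, the background contributes about one part in 100,000 or less of your rpoD signal. A gap of five cycles is often accepted and ten is comfortable, so yours will have no effect on a tenfold change.

With blank water controls, the likeliest source is a trace of genomic DNA that survived the prep, which is normal for bacterial RNA. I wouldn't repeat the DNase treatment, since you would only risk losing RNA.

Carry on, with three routine checks:

1. Compare each target with its own no-RT control. The same DNA background matters more for a weakly expressed gene, particularly in the uninduced condition. A target at cycle 33 against a background of 36 would be about 12% DNA, enough to shrink the apparent induction slightly.
2. Run a no-RT control once for every RNA prep, at the same input and dilution as the cDNA, because carryover varies between extractions. Retreat a prep with DNase if any target comes within about five cycles of its control.
3. Glance at the melt curves if you use SYBR Green. A peak matching the real product indicates DNA, while a lower one suggests primer dimer.

Expect some no-RT replicates to scatter or drop out, since cycle 36 represents only a few copies.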